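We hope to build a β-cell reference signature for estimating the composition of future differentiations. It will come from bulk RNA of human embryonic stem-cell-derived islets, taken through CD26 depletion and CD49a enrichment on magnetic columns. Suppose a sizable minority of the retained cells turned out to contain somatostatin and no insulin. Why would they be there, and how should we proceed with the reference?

Those would be δ cells, which can accompany β cells through both columns and form approximately a sixth of the product. This happens with one embryonic line and differentiation protocol, while experience across labs is mixed. The reason is unsettled. They could display CD49a and be captured directly, or remain joined to β cells in incompletely dissociated material, but both explanations await testing.

Either way, their transcripts would enter your signature, so later analyses could count δ cells as β cells. Checking insulin against glucagon or SLC18A1 would leave them unrecognized.

Before sequencing, label your own starting and retained cells for insulin, somatostatin and DNA, and run a control without primaries. Count the somatostatin-only cells in several hundred nuclei, taking care over clumps where two cells can look like one. This tells you how many came through, though not how they did so.

If they are numerous enough to shape the signature, co-stain the proteins behind your key markers with each hormone before calling them β markers. Then release the reference as β-enriched, with its δ percentage attached.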